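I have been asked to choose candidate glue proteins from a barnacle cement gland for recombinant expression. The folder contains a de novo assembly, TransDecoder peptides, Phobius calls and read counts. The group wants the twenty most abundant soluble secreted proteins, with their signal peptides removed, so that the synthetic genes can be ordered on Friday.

A quick top twenty could omit a major glue protein by filing it as membrane-bound. TransDecoder sometimes starts translating too early, and with those extra residues in front, a signal peptide can look like a transmembrane helix to Phobius. Ranking by abundance cannot bring back something I have already excluded.

So I will fix the starts first. Among both complete and 5′-partial ORFs, I will pull those with no signal peptide and a helix beginning within roughly 70 residues. That window is untested, so I will extend it if rescues are still frequent at its limit. I will cut each sequence back to the nearest methionine upstream of the helix, rerun Phobius, and keep the edit only if a signal peptide appears. Sequences lacking that methionine stay unresolved.

Then I can pool the rescues with the original positives, drop anything with remaining helices, and rank.

A shortened membrane anchor could fool me, so each rescue stays flagged. Before ordering, I want homologs that start nearby, no conservation in the deleted stretch, and a second predictor agreeing on the cleavage site.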